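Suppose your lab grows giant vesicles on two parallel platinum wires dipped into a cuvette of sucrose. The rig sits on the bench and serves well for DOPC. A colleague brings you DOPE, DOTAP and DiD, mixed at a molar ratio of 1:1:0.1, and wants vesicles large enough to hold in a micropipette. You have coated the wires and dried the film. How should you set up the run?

That last number, 0.1, means nearly 5 mol% of a carbocyanine, enough to change how the lipids pack. Equimolar DOPE/DOTAP alone forms ordinary bilayers. With this much aromatic dye, neighboring bilayers can become connected from about room temperature upward, which probably stops them from peeling apart. The trouble lies in the film, so expect it on wires just as on flat electrodes. Turning up the generator on the bench will give you next to nothing usable.

Put the cuvette in a cooling jacket, bring the sucrose to 3 ± 1 °C, and keep it there through three hours of swelling. In the cold, the whole mixture is lamellar. Only then tune the amplitude, working upward from your DOPC value over successive cold runs. Afterward, let the vesicles sink in osmotically matched glucose for half an hour at 20 °C, and do your pipette work at room temperature.

Three degrees is an empirical working value. Confirm it on your rig by running one cuvette cold and one on the bench with identical settings.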